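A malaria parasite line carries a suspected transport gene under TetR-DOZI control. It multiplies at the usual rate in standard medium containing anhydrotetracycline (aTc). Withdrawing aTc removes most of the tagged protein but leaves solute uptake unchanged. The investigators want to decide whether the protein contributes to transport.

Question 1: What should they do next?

Answer: They should measure initial uptake per cell in the unmodified parent and the engineered line, each with and without aTc, at matched stages. The line could be defective even on aTc, through incomplete translation, tagging or selection, and rich medium can conceal this by sustaining growth.

Question 2: Which calculations reveal what the original comparison missed?

Answer: The baseline ratio, B, is engineered uptake divided by parental uptake, both on aTc. The withdrawal ratio, W, is engineered uptake without aTc divided by engineered uptake with it. A defect present in both arms cancels from W but appears in B. If aTc does not affect the parent, B × W gives the remaining fraction of normal activity. Each needs a confidence interval.

Question 3: Given that W is near one, what can they conclude?

Answer: With a low B, both arms are impaired, so they cannot call normal protein levels unnecessary. With B near one, the protein may be sufficient in small amounts, redundant or uninvolved. A knockout and a check of paralogue expression help separate these possibilities.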